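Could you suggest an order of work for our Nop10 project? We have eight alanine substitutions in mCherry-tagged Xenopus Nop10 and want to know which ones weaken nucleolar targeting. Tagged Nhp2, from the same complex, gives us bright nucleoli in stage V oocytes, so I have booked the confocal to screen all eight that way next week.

First test wild-type Nop10 in embryos and oocytes side by side, with Gar1 as a positive control. Nhp2's success does not predict its partner's behavior. Oocyte nucleoli are already assembled, and tagged Nop10 and dyskerin can fail to accumulate there, probably because existing core subunits rarely vacate their sites. Inject embryos with 100–500 pg at the one-cell stage and image after gastrulation. Embryos work for dyskerin, but that remains unconfirmed for Nop10. Screen your mutants only where the wild type is clearly brighter in nucleoli than in nucleoplasm.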